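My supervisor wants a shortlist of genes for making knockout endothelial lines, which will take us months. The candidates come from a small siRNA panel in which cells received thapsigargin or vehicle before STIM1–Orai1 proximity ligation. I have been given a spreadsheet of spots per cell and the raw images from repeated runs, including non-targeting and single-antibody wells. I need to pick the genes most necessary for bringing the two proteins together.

A shortlist sorted straight from this spreadsheet could send us after the wrong genes. These proteins cluster when stores empty, and spots can expand without multiplying. A knockdown with flat counts might still respond, and if control counts barely move, I could be ranking noise.

So I'll return to the non-targeting wells and see whether count, area or intensity most reliably tells thapsigargin from vehicle. That measure gets locked in before I rank anything. Whether counts increase varies among labs, and the cause hasn't been tested, so I have to check our cells.

After confirming matched amplification and unsaturated images, I'll outline cells independently of the signal, subtract background and fix one threshold per run from the single-antibody wells, keeping resting spots. Fiji's Analyze Particles, with a noise minimum but no watershed, shape filter or tight maximum, will give count, total area and integrated intensity. Mean spot area is total area over count wherever spots exist.

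I'll rank genes by how consistently their knockdown shrinks the chosen response across runs. Before we commit, I'll check the leaders for agreement between area and intensity, tolerance of small threshold changes and reduced calcium entry.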